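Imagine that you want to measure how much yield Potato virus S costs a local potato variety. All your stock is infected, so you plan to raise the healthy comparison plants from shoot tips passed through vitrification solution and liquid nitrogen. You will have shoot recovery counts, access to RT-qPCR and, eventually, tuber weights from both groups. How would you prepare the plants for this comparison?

Potato tips frozen after an ordinary or shortened PVS2 exposure grow into plants that still carry virus S. If you simply multiply whatever recovers best, you will compare infected plants with infected plants, and you may wrongly conclude that the virus costs nothing.

So begin with four weeks on 100 mg/L ribavirin, then give the tips 60 minutes in PVS2 and freeze them. Budget for roughly 10–30% regrowth, with most regenerants clean. If you cannot use the drug, substitute two weeks of 16-hour days at 40°C and nights at 28°C, which leaves a fifth to two-thirds of regenerants clean after freezing.

Could you manage with freezing alone? You would have to compare your usual time with 135 minutes, using many tips. That long exposure loses at least 95% of them, and the evidence for its occasional clean plant is thin.

For your yield experiment, then, pretreat. Test by RT-qPCR at three months, retest after three greenhouse months, and build the healthy group only from lines that pass twice.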